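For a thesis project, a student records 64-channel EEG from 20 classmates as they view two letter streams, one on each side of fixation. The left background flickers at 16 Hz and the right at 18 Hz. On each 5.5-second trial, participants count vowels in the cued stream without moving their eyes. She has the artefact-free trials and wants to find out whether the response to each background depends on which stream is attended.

**1. Why is it insufficient to test the electrodes with the largest response averaged over both cues?**

Averaging prevents circular selection, but the largest response need not show the largest change. A response can peak opposite the stimulus while attention affects it on the same side. Testing only the peak could then suggest that attention does nothing.

**2. What should she do instead?**

She should detrend and Fourier transform each trial's final five seconds, then compute evoked power, |mean(F)|², from each condition's complex coefficients F. For each tag, she runs a cluster-based permutation test on attended-minus-unattended maps containing all 64 electrodes. This means summing adjacent, same-sign paired t-values that pass p < .05. She repeats that at least 1,000 times with participants' whole maps randomly sign-flipped, retaining the largest absolute sum. Observed absolute sums above the 97.5th percentile are significant after correction for two tags.

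**3. Could she simply test the ipsilateral side?**

No. Evidence for that location is thin, and attention can also amplify the contralateral peak. Plotting both conditions and their difference will show her which pattern she has. A predefined region needs independent, comparable data locating the attention effect itself.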